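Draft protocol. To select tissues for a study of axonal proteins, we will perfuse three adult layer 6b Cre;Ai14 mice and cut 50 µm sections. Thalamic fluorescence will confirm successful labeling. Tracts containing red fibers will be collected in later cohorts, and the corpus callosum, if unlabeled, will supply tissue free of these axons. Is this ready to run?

Comments. The blank is being defined by a test verified only on a plentiful target. Scarcer targets can remain under its detection limit, much as a weakly phosphorylated yeast Chk1 mutant shows no shifted band beside a clearly shifted wild type. Here the thalamus supplies the reassuring signal, while your blank could contain the very axons under study.

Ai14 can miss layer 6b's callosal projection despite strong thalamic labeling, probably because thin fibers carry too little label. Before designating any blank:

1. Inject one hemisphere with AAV2-CAG-Flex-ArchT-GFP, starting at 200 nL. Include large injections and several areas, motor cortex among them.
2. After three to four weeks, verify the labeled somata's identity and location.
3. Search the callosum and opposite cortex serially, and reject the blank if either contains green axons.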